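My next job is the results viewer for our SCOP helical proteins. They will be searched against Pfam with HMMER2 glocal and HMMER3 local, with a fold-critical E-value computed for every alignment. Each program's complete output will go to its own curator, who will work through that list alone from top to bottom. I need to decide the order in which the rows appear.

Does having two programs complicate this? It would if I were pooling their hits or judging them against one threshold, since HMMER3 needs a cutoff around 100 to 1,000 times stricter to pass the same fraction of wrong hits.

But each curator gets one program's full list. Nothing is cut, and no HMMER2 value is ever weighed against an HMMER3 value. The E-values can order hits within a program just as they are. I'll display each list in ascending order of fold-critical E-value.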